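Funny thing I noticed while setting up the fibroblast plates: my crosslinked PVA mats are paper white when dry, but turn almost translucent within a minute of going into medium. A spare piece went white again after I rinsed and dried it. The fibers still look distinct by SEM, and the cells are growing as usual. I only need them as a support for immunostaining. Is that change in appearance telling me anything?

It's just telling you that the mats wet well, and nothing is wrong. Dry mats look white because light scatters at all the boundaries between fiber and air. Medium has a refractive index much closer to that of PVA, and the fibers also take up some water, so scattering drops sharply. Wet paper turns translucent for much the same reason. The return to white, distinct fibers by SEM and normal growth all fit an intact mat.

For immunostaining, this works in your favor. Keep the mats wet from fixation onward and use a glycerol-based mountant, which should make them clearer still. Mount with the cells facing the coverslip so you aren't imaging through the fibers, and cut a small asymmetric notch beforehand, since it's easy to lose track of the cell side once a disc is nearly invisible.

If you crosslinked with glutaraldehyde, check an unstained piece for autofluorescence and put your weakest marker in the far-red channel, where background is usually lowest.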